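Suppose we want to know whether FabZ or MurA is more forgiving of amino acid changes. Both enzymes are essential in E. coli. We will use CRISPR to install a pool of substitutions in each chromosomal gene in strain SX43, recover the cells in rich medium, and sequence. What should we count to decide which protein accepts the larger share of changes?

You might count everything present after recovery. But some of those edits disappear as the cells keep growing, and you would have called them tolerated. The loss is also uneven: expect more in fabZ than in murA. When final fractions can lie within ten percentage points of each other, that could change your answer.

So save the recovery sample, expand overnight, and call that generation zero. Passage both libraries in triplicate for about 15 generations, by which time dropout largely levels off. Keep OD600 at or below 0.5, transfer enough cells to avoid bottlenecks, and count generations by summing log2(final OD/starting OD). Sample at 5, 10 and 15, and subsample to equal reads per variant so that the comparison is fair. Then divide detected edits by designed edits. Expect roughly four-fifths to remain.

Now, nobody should leave thinking that absent means dead. A late dropout may be a viable slow grower, and this workable endpoint has not been shown to classify viability better than an early one. We will compare the enzymes at generation 15 and report each one's drop since recovery.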